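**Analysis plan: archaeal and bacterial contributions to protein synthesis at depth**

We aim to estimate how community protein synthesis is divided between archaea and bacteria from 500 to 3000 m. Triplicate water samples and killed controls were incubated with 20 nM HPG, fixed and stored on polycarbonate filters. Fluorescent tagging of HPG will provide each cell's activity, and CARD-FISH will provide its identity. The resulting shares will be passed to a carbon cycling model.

Many active deep-water cells carry so little HPG that background and click efficiency decide whether they are seen. A conventional preparation would therefore understate the share of whichever group is dimmer.

Wedges will be clicked unembedded with 5–10 µM Alexa Fluor 488 picolyl azide, since standard azide misses about half as many positives as picolyl azide finds. Embedding in 0.1% agarose will wait until after washing and drying, because doing it first approximately doubles background. After hybridisation, cells will be transferred to slides coated with 3% gelatine, lowering background about threefold.

At least 800 DAPI-stained cells per replicate will be imaged at a fixed, unsaturated exposure. Positives must coincide with DAPI and exceed a threshold that leaves under 2% of killed cells positive. Cellular activity will equal mean grey value × signal area / incubation hours. Each group's share will be its summed activity divided by the community sum.

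Because the full sequence is unvalidated, a pilot will check cell and signal retention. Estimates below 2000 m will be flagged for probable undercounting.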